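Dear Mara,

To learn whether certain neurons govern sleep, physiologists give them a channel that lets ivermectin silence them. But high doses keep mice awake even without a working channel, so the neurons can get credit for the drug's own doing.

Lake ecologists likewise block methane-making microbes with BES and subtract. In oxygenated water, BES can stimulate other methane production, possibly by photosynthetic bacteria, which shrinks the estimate. Both comparisons charge everything a drug does to one target.

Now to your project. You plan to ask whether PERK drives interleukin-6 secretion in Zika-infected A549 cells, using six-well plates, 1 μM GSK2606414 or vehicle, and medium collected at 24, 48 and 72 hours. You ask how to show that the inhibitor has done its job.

You too will name a difference after one target, and anything else the drug moves will be counted in it. Your second process is the neighbouring stress sensor IRE1α. If it promotes secretion, you could overrate PERK.

In these infected cells, for unknown reasons, the drug partly lowers IRE1α phosphorylation at 48 and 72 hours, though not at 24. Unlike ivermectin's two effects, these don't separate on titration. Blot PERK, phospho-IRE1α and total IRE1α at all three times, with and without drug. ATF4 and spliced XBP1 won't substitute, because they fade while the sensors remain phosphorylated. Wherever both sensors are affected, say so, and test the secretion result by depleting PERK.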